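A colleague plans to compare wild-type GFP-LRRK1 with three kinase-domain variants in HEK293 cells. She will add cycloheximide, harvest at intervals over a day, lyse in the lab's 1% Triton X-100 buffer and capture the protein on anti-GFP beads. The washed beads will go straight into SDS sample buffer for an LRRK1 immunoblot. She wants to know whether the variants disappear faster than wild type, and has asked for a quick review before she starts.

The lysis buffer suits this experiment. Triton would be a concern if the beads were going into a kinase reaction, because GFP-LRRK1 immunoprecipitated from HEK293 cells is less active when prepared in 1% Triton X-100 than in 0.3% CHAPS or 1% digitonin. For that purpose she would lyse in 0.3% CHAPS and leave Triton out of the washes too.

Her beads, however, go directly into sample buffer, and the only quantity she reads is how much LRRK1 remains. The three detergents recover similar amounts of the protein, and its band on a blot does not depend on whether it could still phosphorylate a substrate. Changing detergent would do nothing for her question.

She should process the same fraction of each culture, use enough beads to avoid saturating them, and keep the blot signals in their linear range. Dividing each band by the time-zero band for the same construct will give decay curves that she can compare. I recommend running the time course in the Triton buffer as planned.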